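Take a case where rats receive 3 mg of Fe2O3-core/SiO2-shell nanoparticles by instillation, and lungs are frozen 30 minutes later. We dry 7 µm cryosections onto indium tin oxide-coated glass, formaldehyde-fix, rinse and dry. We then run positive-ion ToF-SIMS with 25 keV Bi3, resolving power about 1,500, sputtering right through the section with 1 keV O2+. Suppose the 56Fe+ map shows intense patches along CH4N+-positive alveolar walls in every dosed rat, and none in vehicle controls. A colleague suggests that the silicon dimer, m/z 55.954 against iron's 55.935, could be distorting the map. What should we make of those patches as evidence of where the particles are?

I'll start with the mass difference, which is about 0.019. Separating the peaks would take a resolving power of roughly 3,000 or more, so at 1,500 any Si2+ will be counted with the iron. The colleague is right about the overlap, but I need to ask where that silicon would come from.

The glass is the largest reservoir, although it lies beneath the indium tin oxide and would contribute only through defects or once sputtering breached the coating. I would expect that first in the empty airspaces, rather than under alveolar walls, and in the control sections too. Silicone contamination should likewise affect both groups. Oxygen sputtering also favours Si+ and silicon oxide ions over the bare dimer, while iron oxide gives a good Fe+ yield. To explain the patches, stray silicon would have to be intense, follow the tissue and appear only in dosed animals, which I find implausible.

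That leaves the silica shells as the silicon source peculiar to dosed rats. They may add some counts, but they sit on the iron cores, far closer than this imaging can resolve, and 30 minutes allows little time for dissolution to separate them. Their contribution could bias an iron measurement without moving the patches.

I also wonder about blood iron from instillation injury. Vehicle controls share the procedure and the normal blood content, however, and haemoglobin is only about 0.3% iron by mass, against 70% for Fe2O3. Particle-induced bleeding is therefore a poor explanation for intense patches this early.

I would take the patches as good evidence of particle deposits along the alveolar walls, without inferring cellular uptake or absolute iron amounts. For confirmation, I would check the existing data for coincident 28Si+ and for 54Fe+ at about 6% of the 56 signal, using layers above the rise in indium. I expect the map to stand.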